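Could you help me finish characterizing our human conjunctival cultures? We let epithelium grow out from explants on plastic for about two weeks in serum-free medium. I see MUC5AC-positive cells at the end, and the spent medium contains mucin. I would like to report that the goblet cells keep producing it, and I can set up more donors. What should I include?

Build the report around change from fresh tissue, because carried-over mucin could explain both of your observations.

First, preserve RNA and protein from each donor's isolated epithelium before culture. Next, collect explant-free outgrowths on days 7 and 14. At all three points, quantify MUC5AC transcripts and blot for full-size protein, disregarding the small bands that can persist. For both culture ages, run a UEA-1 lectin assay on lysates and equally timed supernatants, normalized to cell protein.

Make your claim only if these readouts are sustained. Stained cells without transcript do not qualify.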